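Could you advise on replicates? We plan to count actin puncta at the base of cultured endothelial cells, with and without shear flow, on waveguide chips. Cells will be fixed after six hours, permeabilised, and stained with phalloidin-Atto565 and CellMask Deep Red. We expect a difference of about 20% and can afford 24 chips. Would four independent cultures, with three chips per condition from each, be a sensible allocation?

Before dividing the chips, ask whether the thing counted could be made by the staining. Every replicate gets the same two labels, and if a combination leaves deposits on the imaged surface, replication only measures the inflated count more precisely.

With tissue sections on these chips, phalloidin plus CellMask produces dense bright spots that are absent with phalloidin alone. Both Atto565 and Atto647N conjugates are affected, which points to the pairing. Its mechanism is unknown, so for whole cells this is a suspicion. False puncta could dilute your 20% difference, and you can't assume a constant number to subtract.

Spend four chips on a pilot, two with phalloidin alone and two with both stains, all from one culture and imaged identically. If the pairing matters, the co-stained chips should show extra spots, including on bare waveguide.

Unless you need both signals in the same cell, use the other twenty as five independent cultures, each with one actin chip and one membrane chip per condition, never sharing staining liquid. Count puncta on the phalloidin-only chips, treating the culture as the replicate. On the membrane chips, dye will also bind the surface, so illuminate through the waveguide until the background between cells settles before you acquire images.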